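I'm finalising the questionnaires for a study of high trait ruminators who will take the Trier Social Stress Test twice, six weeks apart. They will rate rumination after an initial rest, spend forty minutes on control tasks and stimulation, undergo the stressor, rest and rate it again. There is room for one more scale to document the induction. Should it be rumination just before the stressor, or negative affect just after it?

You're asking one measurement scheme to serve for both a new challenge and a familiar one. With exposure, some responses subside while others carry on. In cells under chronic mild stress, standard markers can look unchanged, possibly through adaptation, while a sensitive reporter still detects the stress response. One readout cannot speak for the rest.

In your study, negative affect can rise both times, as can heart rate, and so falsely reassure you. Meanwhile, reliable rumination increases over the initial rest can collapse from around 40% to next to none. About a third of participants may finish reliably lower, inviting a claim of reversal.

Choose the extra rumination rating. Scores can drift down during those forty minutes, so the early baseline may hide a real rise, although this isn't established for second visits on their own. Keep the initial rating too, because it follows rest, as your final one does. At each visit, count reliable increases and decreases from both baselines before concluding that the response failed or changed direction.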